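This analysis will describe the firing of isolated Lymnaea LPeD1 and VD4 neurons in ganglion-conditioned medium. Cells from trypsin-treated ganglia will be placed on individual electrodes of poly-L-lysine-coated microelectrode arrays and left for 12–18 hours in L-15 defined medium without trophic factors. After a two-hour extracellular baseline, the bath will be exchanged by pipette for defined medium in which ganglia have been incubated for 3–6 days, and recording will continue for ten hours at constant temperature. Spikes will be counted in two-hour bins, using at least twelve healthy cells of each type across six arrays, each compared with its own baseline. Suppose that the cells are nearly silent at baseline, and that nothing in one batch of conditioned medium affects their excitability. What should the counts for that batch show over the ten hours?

Let's start with what an array needs from a cell. The method grew up on vertebrate heart cells and neurons, and it relies on cells that stay close to an electrode and produce enough current to clear the noise. Do our snail neurons qualify? Their spikes are broader, so we need suitable filter settings, but the somata are large, placed directly on electrodes and given 12–18 hours to adhere to poly-L-lysine. They should record well.

Those large, round cells are exposed to flow, though, so we might worry that pipetting will provoke firing or shift them. A mechanical disturbance could give a burst lasting seconds to minutes, which would show against an almost empty baseline. To imitate a sustained response, it would have to keep many cells firing for hours, and that is unlikely with a gentle exchange. A dislodged cell would lose its signal, which could hide firing but would not create it.

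We also compare each cell with its earlier self, so could time alone raise the counts? Recovery from isolation or evaporation might cause drift. However, these cells have already had a night to settle, they survive well beyond this period in defined medium, and the temperature is constant. With the bath covered, we have little reason to expect quiet cells to start firing substantially. Any effect of salts or metabolites in the new medium is already excluded by our assumption about this batch.

So we should see counts staying near baseline, at or close to zero, in all five two-hour bins for both LPeD1 and VD4. There may be scattered spikes and a small excess in the first bin from the exchange, but no sustained or progressive rise. A depolarising stimulus at the end would confirm that the silent cells were still excitable and recordable.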